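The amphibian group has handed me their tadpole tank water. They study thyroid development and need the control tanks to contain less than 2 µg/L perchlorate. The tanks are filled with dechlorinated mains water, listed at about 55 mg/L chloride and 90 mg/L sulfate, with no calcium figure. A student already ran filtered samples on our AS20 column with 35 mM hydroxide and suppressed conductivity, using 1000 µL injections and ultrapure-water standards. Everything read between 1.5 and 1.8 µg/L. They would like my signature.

I cannot sign yet. In an injection this large, the major anions leave a tail that distorts the perchlorate peak. Near 1 µg/L, readings can be 30–50% low, and a smaller loss would still put these tanks over. Clean standards cannot show this, and switching to peak height will not cure it. Evidence from different labs is mixed, so I need to see what our instrument does.

First I will measure the tanks' chloride, sulfate, nitrate and carbonate. I will spike a matching perchlorate-free water at 2 and 10 µg/L and run it at 500, 750 and 1000 µL. Recovery is its response divided by that of an equal ultrapure-water standard. I want a volume that gives 85–115% and enough signal. The 2 µg/L spike decides this, because high spikes and standard additions can understate the loss. I expect the largest volume to recover worst.

If no volume works, I have too little perchlorate for much dilution, so I will use barium/silver/hydrogen-form cartridges to remove sulfate, chloride and carbonate. The barium resin needs calcium and ours is unknown, so I will add calcium chloride. I will rinse with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. Perchlorate must have a resolution of at least 1.3 from its neighbours.

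Blanks and low spikes will go through the same treatment. A reporting limit around 1.5 µg/L is realistic at 750 µL, and anything lower needs its own validation. This cleanup can fail in wastewater, so I will watch for leftover interferences from food and droppings.

Meanwhile, I will divide the student's readings by my low-spike recovery at 1000 µL. If that were 70%, for example, 1.6 would become about 2.3 µg/L. I will report anything above 2 as a probable exceedance and confirm borderline tanks by matrix-matched calibration or mass spectrometry.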